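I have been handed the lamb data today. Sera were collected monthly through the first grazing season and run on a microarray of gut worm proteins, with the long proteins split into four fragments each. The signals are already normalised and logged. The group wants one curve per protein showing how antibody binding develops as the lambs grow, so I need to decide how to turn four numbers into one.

Ordinarily I would take the maximum, but a fragment that starts high and stays there would hide rises in the other three. Finding the same winner each month would not clear it. I will correlate fragment pairs across months within each lamb, average over pairs and lambs, and plot the bright proteins whose fragments agree poorly. If a flat leader masks change, I will average all four log signals, leader included. Should three rise by d beneath it, the mean gains 3d/4 while the maximum gains nothing. Whether worm antigens behave this way needs checking.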